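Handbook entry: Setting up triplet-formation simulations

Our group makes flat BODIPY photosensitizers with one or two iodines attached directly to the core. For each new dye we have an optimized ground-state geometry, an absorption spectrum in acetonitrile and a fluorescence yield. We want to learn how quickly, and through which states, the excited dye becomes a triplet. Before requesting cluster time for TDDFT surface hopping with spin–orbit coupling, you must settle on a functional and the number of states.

1. Compute about ten singlets and ten triplets with ADC(2), adding roots until every iodine's lone-pair (nπ*) states and the lowest C–I σ* states appear. The low ππ* states couple to each other by only a few cm⁻¹, but to nπ* states by hundreds or more, so partners 2 eV above S1 can matter.

2. Repeat with candidate functionals, including M06-2X and BHLYP. For a fair comparison, keep the triple-zeta basis and iodine pseudopotential fixed, and use Tamm–Dancoff if the trajectories will.

3. Match states by orbital character, because root numbers change. Tabulate energies and couplings.

4. Reject functionals that put nπ* or σ* states far too low. This is the decisive step. B3LYP can fit absorption best while underestimating the charge-transfer nπ* states by over 1 eV, and mixing scales as (coupling/gap)².

5. Rank the survivors on singlet and triplet energies and ordering. Tolerate an S1 about 0.4 eV high, since absorption can be simulated separately.

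6. Propagate enough states to include the strongly coupled partners.

7. Recheck toward the excited-state minimum and along out-of-plane bends, because couplings change with geometry and this advice rests on few molecules.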